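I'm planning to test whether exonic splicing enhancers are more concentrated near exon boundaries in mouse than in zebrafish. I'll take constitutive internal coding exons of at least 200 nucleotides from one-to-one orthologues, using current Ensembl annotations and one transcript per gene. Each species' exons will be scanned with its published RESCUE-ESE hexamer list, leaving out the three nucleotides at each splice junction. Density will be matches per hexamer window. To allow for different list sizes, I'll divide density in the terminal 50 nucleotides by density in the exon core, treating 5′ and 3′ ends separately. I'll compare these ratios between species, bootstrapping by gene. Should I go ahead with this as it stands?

Let's start with the geometry. With exons of at least 200 nucleotides, we keep a core of about 100 or more after removing both ends, so the regions never overlap. Dropping three nucleotides at each junction removes most of the exonic splice-site consensus, and counting per window handles unequal lengths. One transcript per gene prevents double counting, and bootstrapping by gene respects the dependence among exons. Zebrafish annotation may be less complete, but internal coding exons of one-to-one orthologues are where we would expect the fewest boundary errors.

Now we ask what the ratio cancels. If a longer list simply multiplies matches everywhere by the same factor, that factor drops out. But the two lists contain different hexamers, selected statistically from different genomes, and they need not be equally specific. Suppose, purely for illustration, that true enhancers have densities of 0.12 at the ends and 0.08 in the core in both species, giving 1.5. If one list also includes inactive hexamers contributing 0.04 everywhere, we get 0.16 over 0.12, or 1.33. We have produced a species difference from identical biology. Lists with different base composition can do something similar, because composition itself varies along exons.

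Does anything in the design catch this? Each species is scanned only with its own list, so list and species are completely confounded. The bootstrap holds the lists fixed, and with thousands of genes it could put a tight interval around an artefact. We might defend separate lists because enhancer preferences can diverge, but we would still be unable to tell different placement from different motif selection.

So we should make one change before going ahead: scan both exon sets with both lists, keeping everything else as planned, and compare species within each list. If mouse has the higher ratio under both, list choice is an unlikely explanation. If the difference vanishes or reverses, we should report it as list-dependent. Without that crossing, we run a real risk of attributing a property of the lists to the animals.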